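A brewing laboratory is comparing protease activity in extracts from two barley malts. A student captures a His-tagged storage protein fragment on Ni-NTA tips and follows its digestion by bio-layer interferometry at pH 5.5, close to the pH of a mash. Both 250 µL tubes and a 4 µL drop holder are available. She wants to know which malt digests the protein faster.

Mild acid lets His-tagged protein escape from Ni-NTA in a tube, but net escape essentially stops in a drop.

Why not digest in tubes? Escaping protein would count as digestion and inflate both rates.

What should she do? She should wash for 60 seconds in a tube and 30 seconds in a fresh drop, replace that drop with extract, and compare blank-corrected initial slopes at equal loading.

What should the blank look like? It should be level. Evidence is limited and extracts may contain chelators, so she should confirm this with inactivated extract in a drop.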